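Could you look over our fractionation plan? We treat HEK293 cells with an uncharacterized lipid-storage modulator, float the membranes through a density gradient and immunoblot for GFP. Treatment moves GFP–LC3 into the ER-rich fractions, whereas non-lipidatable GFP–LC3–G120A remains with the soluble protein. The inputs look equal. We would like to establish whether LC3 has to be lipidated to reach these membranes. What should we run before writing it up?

A GFP blot shows only the tagged part of a cell's LC3. Your cells also make untagged, lipidated LC3, which may occupy the membranes in preference to G120A. Equal inputs cannot rule that out, so the decisive comparison is between your two reporters in cells with no LC3 lipidation.

1. Obtain ATG5-knockout cells and their parental line. Verify that the knockout has no LC3-II band, even following chloroquine.
2. Introduce each reporter separately into both lines.
3. Split each combination among vehicle, modulator and two hours of starvation. Starvation should increase membrane association only for normal GFP–LC3 in parental cells.
4. Float all twelve samples. Normalize the floated GFP signal to a resident membrane protein, keeping reporter inputs comparable.
5. Calculate treated minus vehicle signal for each combination. Never borrow the parental baseline, because knockouts build up p62, which binds unlipidated LC3 and can aggregate.
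6. Image parallel cultures with an ER marker to distinguish membrane recruitment from aggregates.
7. Extract untransfected cultures with saponin and blot the retained material for endogenous LC3, again with a membrane loading control. Treatment-dependent LC3-I retention without LC3-II in knockouts supports lipidation-independent association. Finding LC3-I retained in parental cells too argues against a knockout artifact.

If both reporters move onto knockout membranes, lipidation is unnecessary, although the lipidated form may be favored when present. If only the normal reporter in parental cells moves, you have support for a requirement, as long as the target membranes persist in knockouts. If the normal reporter alone moves in knockouts, look for residual or ATG5-independent lipidation.

The evidence for masking comes mainly from imaging in one cell line, and competition remains an untested explanation. Your mutant may truly be unable to bind, but leave that question open until you have the knockout gradients.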